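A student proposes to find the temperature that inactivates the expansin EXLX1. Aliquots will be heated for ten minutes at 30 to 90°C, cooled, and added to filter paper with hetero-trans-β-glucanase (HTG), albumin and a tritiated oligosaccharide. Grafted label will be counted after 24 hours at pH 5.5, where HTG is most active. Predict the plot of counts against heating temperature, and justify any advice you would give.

Model answer: The design follows the loss of a stimulator through a second protein, under conditions that favour that second protein. A loss can be seen only if the intact stimulator raises the signal to begin with, and maximal enzyme activity is no assurance that it does.

Here, unheated EXLX1 stimulates HTG insignificantly at pH 5.5, an observed behaviour with no established explanation. The plot will be nearly flat, close to the level given by HTG alone. The student might infer that expansin withstands 90°C, or that the stock was dead already.

The assay pH should be chosen for the contrast between fresh expansin and buffer. The student should compare them in triplicate at pH 4.5, 5.5, 6 and 6.8, subtracting inactive-HTG blanks. The ratio should be highest at 4.5 and moderate at the upper two values. Every tube needs 0.33 mg/ml bovine serum albumin, which spares genuine stimulation while guarding against nonspecific help from denatured protein. Since this use as a stability test needs validating, the student should confirm a dose response with unheated expansin at the chosen pH, then read the heated aliquots from that curve.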